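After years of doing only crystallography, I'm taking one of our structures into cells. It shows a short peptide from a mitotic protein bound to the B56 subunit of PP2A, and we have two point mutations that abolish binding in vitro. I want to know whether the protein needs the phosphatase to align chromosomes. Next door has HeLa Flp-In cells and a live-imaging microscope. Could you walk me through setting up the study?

I'd deplete the endogenous protein by siRNA and ask whether your mutants rescue alignment as well as wild type does. Check that the neighbours' cells are Flp-In T-REx, which allows doxycycline induction.

Clone siRNA-resistant, GFP-tagged wild type and each mutant into pcDNA5/FRT/TO. Cotransfect with pOG44 at 1:9, select in about 200 µg/mL hygromycin for two to three weeks, and pool the colonies. Meanwhile, confirm that 20 nM siRNA for 48 hours depletes the protein and disturbs alignment. If depletion is poor, use an inducible knockout or degron.

Titrate doxycycline from 1 to 100 ng/mL to match endogenous expression, and induce 24 hours before filming. Compare control siRNA, depletion alone and the three rescues. Label chromosomes with 100 nM SiR-DNA and image every four minutes for 12 hours at 37°C with CO2. Score time from nuclear envelope breakdown to metaphase and anaphase blind, in about 50 cells per condition in each of three experiments. Film untreated cells first: if mitosis takes much over an hour, check temperature and reduce the light.

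If wild type rescues and both mutants fail, the motif is needed, provided the mutants localise normally. Confirm that they lose B56 in pulldowns from mitotic cells. Both mutations could also exclude another partner at the same site. That won't apply to every motif, so check by grafting an unrelated B56-binding motif onto a mutant: restored alignment would clinch the need for PP2A-B56. If the original mutants rescue too, try a monastrol washout, which exposes subtler defects.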